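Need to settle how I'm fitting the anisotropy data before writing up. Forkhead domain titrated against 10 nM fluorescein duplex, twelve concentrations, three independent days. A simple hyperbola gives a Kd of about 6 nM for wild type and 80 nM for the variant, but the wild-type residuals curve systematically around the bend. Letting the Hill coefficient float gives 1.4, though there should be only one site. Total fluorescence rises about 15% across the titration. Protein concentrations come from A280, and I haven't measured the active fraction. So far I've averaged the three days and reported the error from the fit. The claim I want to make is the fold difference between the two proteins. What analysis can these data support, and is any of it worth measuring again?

I should refit with the quadratic binding equation and expect a lower bound on the fold difference. A hyperbola assumes free protein equals total protein, which fails with 10 nM DNA and a 6 nM midpoint. That depletion explains both the residuals and the Hill coefficient of 1.4 without cooperativity. The midpoint is roughly Kd plus half the probe concentration, so wild type could be near 1 nM and the variant about 75 nM. My apparent 13-fold difference is probably a large underestimate, but a 20% concentration error could double that wild-type Kd or push it to zero.

The brightness change is a smaller effect and easy to include. With Q = 1.15, fraction bound is (r − rfree)/[(r − rfree) + Q(rbound − r)]. I'll fix the DNA concentration, float Kd and both endpoints, and fit each day separately. The mean and confidence interval should come from the three log Kd values, since fitting averaged points hides the variation between days. Stepping the wild-type Kd through fixed values and refitting will show whether I have only an upper limit.

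Two measurements are worth making. The first is active fraction, by titrating each protein into about 1 µM duplex, mostly unlabelled, and finding the breakpoint, going to 2 µM if the variant's bend is too rounded. This matters most for the variant, since a partly dead prep would mimic weaker binding. Wild type must be largely active to give such a low midpoint.

The second is wild type at 0.5 to 1 nM probe, with twofold protein dilutions from 100 nM to about 0.05 nM, on three days with the variant alongside over a higher range. Low-binding plates and 0.01% Tween 20 will limit losses. If fluorescein is too dim, I can raise the salt for both proteins until the wild-type Kd exceeds the probe concentration, and quote the ratio for that buffer.

Without new data, I'd write that the variant binds at least tenfold more weakly, assuming comparable active fractions.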